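How many things does one mutation change?

A bacterial small RNA may use the same bases to pair with two sites on a messenger. Mutating those bases breaks both contacts. An investigator who knows of just one site repairs it, sees no recovery, and may reject a real interaction.

In the enzyme AMPK, produced in bacteria, replacing one cysteine also eliminates self-phosphorylation at a site that supports drug binding, possibly because the cysteine's oxidation drives that reaction. A working enzyme then looks insensitive to drugs.

In both cases, the result reflects a loss that nobody included in the interpretation.

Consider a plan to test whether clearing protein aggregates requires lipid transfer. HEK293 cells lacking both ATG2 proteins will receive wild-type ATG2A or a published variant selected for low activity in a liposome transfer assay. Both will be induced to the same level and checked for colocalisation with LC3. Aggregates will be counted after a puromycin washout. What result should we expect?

ATG2A's counterpart to the overlooked site or missing phosphate is its ability to tether membranes. Aggregates should persist if transfer is essential, but they could also persist if the variant tethers poorly. The experiment therefore leans towards confirming the hypothesis.

Several transfer-deficient ATG2A variants are reported to be weak tethers, though how much this matters in cells is unknown. Equal expression and colocalisation leave the possibility open, because reaching one membrane does not ensure capturing another.

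The RNA contact and the phosphate can be restored, whereas here we must verify that the second function survives. Compare the purified proteins for capture of fluorescent liposomes by immobilised membranes, including subsaturating concentrations and a sample without protein. Attribute persistent aggregates to lost transfer only if capture is normal.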